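Dear student,

How much can one number hide? The Canadian FRAX calculator predicts broken bones, but records earlier fractures as a simple yes or no. People with spinal or repeated fractures are lumped with those who once broke a wrist, and their extra risk is understated.

Similarly, a resistance gene can keep a virus-infected plant much greener while hardly reducing leaf curl. A single disease rating, dominated by the curling, makes the gene look feeble. In both cases, merging unlike things obscures the one that stands out.

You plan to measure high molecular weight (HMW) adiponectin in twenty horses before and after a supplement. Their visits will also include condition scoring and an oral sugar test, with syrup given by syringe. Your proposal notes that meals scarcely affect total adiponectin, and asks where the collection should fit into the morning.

That total also merges unlike things, so it may conceal a responsive member. It corresponds to the fracture category or disease rating, and HMW to the high-risk patients or the yellowing. A sugar response could then be mistaken for your supplement's doing.

Glucose given in feed does raise equine HMW adiponectin, commonly by 20–50% at two hours, although the total seems unmoved. The mechanism is unknown and syrup is untested, so treat this as a suspicion. Same-day samples before and after syrup should settle it. Meanwhile, keep the horses off hay and concentrates for at least three hours, bleed immediately before dosing at both visits, and judge the supplement only on those resting values.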